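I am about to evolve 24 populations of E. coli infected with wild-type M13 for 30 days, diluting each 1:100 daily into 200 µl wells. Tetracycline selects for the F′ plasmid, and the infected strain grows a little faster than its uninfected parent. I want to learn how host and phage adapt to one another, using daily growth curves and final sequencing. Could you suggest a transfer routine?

Add about 1% uninfected ancestor at every transfer. Combine 196 µl of medium, 2 µl of culture, and 2 µl of a 1:100 dilution of a similarly dense ancestral overnight started from frozen stock. Supplement uninfected controls identically. Otherwise most populations may lose M13 despite the tetracycline and the growth advantage, probably because some daughters inherit no phage. Fast growth can outlast infection, so spot every population's cell-free filtrate on an ancestral lawn every five passages and at the end. Follow negative spots with PCR for phage genes.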